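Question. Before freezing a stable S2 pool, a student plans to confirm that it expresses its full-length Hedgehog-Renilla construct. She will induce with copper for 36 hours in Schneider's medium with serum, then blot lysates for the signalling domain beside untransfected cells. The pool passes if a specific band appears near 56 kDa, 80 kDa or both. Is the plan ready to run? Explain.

Model answer. Overexpression in a maintenance medium can exhaust a supporting ingredient and make cells seem less capable than they are. For Hedgehog that ingredient is cholesterol, which S2 cells cannot make and which the precursor needs for self-cleavage. A shortage lowers processing and secretion, and so misleads anyone measuring either.

It may well occur here. However, it would only shift signal from the 56 kDa product to the 80 kDa precursor. Both are present in lysate, both contain the signalling domain, and either earns a pass. Extra cholesterol is therefore unnecessary for this decision, and she should run the blot as written.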